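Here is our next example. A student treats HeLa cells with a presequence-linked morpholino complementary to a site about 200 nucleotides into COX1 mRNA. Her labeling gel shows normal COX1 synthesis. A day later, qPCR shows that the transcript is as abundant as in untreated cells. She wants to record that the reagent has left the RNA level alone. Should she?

Morpholinos bind RNA without cutting it, so binding alone need not change its abundance. You may recall that COX1 mRNA can fall steeply in human cells when a morpholino covers the 5′ end and blocks translation. Impaired translation is the proposed reason, although labs get mixed results with ribosome inhibitors, so you would check any blocker in your own cells. But look at where hers binds. It sits internally, and synthesis continues. She should calculate her usual 2^(−ΔΔCt), report the unchanged level, and carry on with her experiment.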